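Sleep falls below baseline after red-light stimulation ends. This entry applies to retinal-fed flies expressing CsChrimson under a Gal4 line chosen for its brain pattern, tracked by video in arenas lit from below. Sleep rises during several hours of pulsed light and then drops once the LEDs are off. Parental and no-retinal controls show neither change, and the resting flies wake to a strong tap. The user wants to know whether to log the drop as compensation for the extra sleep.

Locate the responsible cells before using that label. Red light reaches the thorax, so any ventral nerve cord neurons in the driver are stimulated too. They could cause the drop even if brain neurons induce the sleep. Tracking, taps and the existing controls cannot distinguish these sources.

1. Add tsh-Gal80 to suppress cord expression, provided the target cells do not express tsh.
2. Image brain and cord with and without Gal80 at matched settings. Require loss of cord signal and preserved target labelling.
3. Run both genotypes and their parental controls together, keeping sex, retinal and lighting unchanged. Record a full recovery day.
4. For stimulation and recovery separately, subtract time-matched baseline, then subtract the control's change. Test the genotype-by-Gal80 interaction, because lost significance alone shows little.

Comparable induction without the drop means the drop requires tsh-expressing cells and should not be logged as compensation. Weaker induction leaves the result ambiguous. Survival of both phases permits homeostasis without proving it, while loss of both prevents assigning either to the brain alone. Support comes from limited heat-activation work, so verify it with your own line.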